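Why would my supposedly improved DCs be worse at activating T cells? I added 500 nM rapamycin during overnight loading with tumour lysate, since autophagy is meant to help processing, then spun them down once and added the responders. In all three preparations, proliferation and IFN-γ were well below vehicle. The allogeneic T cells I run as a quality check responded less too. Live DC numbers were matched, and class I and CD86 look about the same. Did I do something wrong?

Most likely, rapamycin suppressed the coculture generally, and carryover to your T cells is the first suspect. One spin can leave several nanomolar from 500 nM, which is enough, and DCs also release retained drug. The weaker allogeneic response fits, since it doesn't require lysate processing.

1. Test for carryover first. Incubate treated DCs, washed as before, in fresh medium for four hours. Put their supernatant on anti-CD3/CD28-stimulated T cells, alongside vehicle DC supernatant and 1 to 10 nM rapamycin. Reduced proliferation and T-cell phospho-S6 would support carryover.
2. Reduce the exposure. Try 10, 30 and 100 nM for the last four hours of loading. Wash three times in large volumes of serum-containing medium, rest for two hours, then wash again in a fresh tube.
3. If the supernatant is harmless, consider altered DCs. Rapamycin can change their cytokine output despite normal class I and CD86, so check IL-12p70, IL-10, class II and CD40. If these have shifted, load and mature the DCs with only a brief drug pulse.

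Even thorough washing may not restore the response, so if suppression persists, try two hours of amino acid starvation instead. Confirm increased autophagy by LC3-II with and without bafilomycin, and judge tumour responses only once the allogeneic control recovers. If you have T cells against a known epitope, run subsaturating minimal peptide alongside lysate, each relative to its own untreated control. Attribute to processing only a change that differs from peptide and isn't explained by labelled lysate uptake, which starvation may increase. More autophagy doesn't necessarily improve lysate presentation, so vehicle DCs may still win.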